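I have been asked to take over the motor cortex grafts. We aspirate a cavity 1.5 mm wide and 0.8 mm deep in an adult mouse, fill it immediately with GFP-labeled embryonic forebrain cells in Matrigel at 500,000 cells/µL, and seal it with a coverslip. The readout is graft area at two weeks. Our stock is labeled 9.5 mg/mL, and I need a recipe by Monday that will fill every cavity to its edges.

My instinct is to mix half and half, to clear the usual 3-4 mg/mL for a firm gel. But extra Matrigel buys no safety here. Even 1:2 and 1:3 tend to give erratic graft sizes and gaps against the host.

I'll resuspend in **1 part Matrigel to 4 parts cold medium**. That is only 1.9 mg/mL, yet it should set and hold the cells, perhaps because the walls and the packed cells lend support.

After rinsing until the bleeding stops, I'll deliver π × 0.75² × 0.8, or about 1.4 µL, keeping another 0.5 µL ready as the tissue absorbs fluid. The coverslip goes on after 10-30 minutes of gelling.

The evidence is thin and labs disagree, so I'll first pilot 1:3, 1:4 and 1:5 with our lot. At two weeks I'll score area, variation between mice, border gaps and evenness. I'll separately compare vessel density with the opposite hemisphere, since 1:5 may give smaller but better-vascularized grafts. If grafts set but leave gaps, my next move is to dilute.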